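A mass spectrometrist detecting chlorine with lead-containing ions would naturally assume that the signal falls in step with those ions. But phosphorus depletes them more than it lowers the signal, probably because the resulting lead phosphate ions still react. Normalising to them overestimates chlorine.

On exon arrays, splicing is scored as an exon's change minus its gene's change. Summarising genes with IterPLIER and exons with PLIER exaggerates the gene changes, so exons in rising genes falsely look skipped. Both corrections use a reference with a response of its own.

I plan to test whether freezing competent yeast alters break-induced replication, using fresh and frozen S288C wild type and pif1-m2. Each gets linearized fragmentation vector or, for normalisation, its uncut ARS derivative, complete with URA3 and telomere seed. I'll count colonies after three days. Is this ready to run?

I too am assuming that my reference tracks only a nuisance, here DNA uptake, and any extra loss from it will inflate the answer. The circle corresponds to the lead ions or the gene estimate, and genotype is what could disturb it. The mutant could look falsely proficient, or be unscorable, whether frozen or fresh.

So I'm not ready. Seed-bearing circles can yield no pif1-m2 colonies although they need no repair, probably because of their telomeric repeats. Recalibration can't rescue a zero. I'll normalise to 100 ng of a seed-free URA3 CEN/ARS plasmid in all four groups, wild type included, since values from different controls aren't comparable.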